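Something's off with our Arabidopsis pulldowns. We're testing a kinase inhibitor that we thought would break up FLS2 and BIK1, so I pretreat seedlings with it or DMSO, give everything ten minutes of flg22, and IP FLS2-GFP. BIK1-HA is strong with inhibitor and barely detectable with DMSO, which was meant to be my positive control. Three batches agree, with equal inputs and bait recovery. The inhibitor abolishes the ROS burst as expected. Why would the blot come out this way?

Your inhibitor is most likely preventing BIK1 release. BIK1 associates with FLS2 at rest, then becomes phosphorylated and dissociates after flg22 perception. Ten minutes of flg22 in DMSO should therefore give a weak band, while blocking phosphorylation preserves the complex and abolishes ROS. The positive control you need is seedlings without flg22.

Repeat with DMSO and inhibitor, each at 0, 2 and 10 minutes of your usual flg22 dose, and compare BIK1 per recovered FLS2:

- If both start strong and only DMSO declines, the inhibitor blocks release.
- If the inhibitor already increases binding at time zero, it may also stabilize the resting complex or suppress basal signaling.
- If DMSO is weak throughout, suspect activation during handling or loss during extraction. Rest the seedlings overnight in fresh medium, add treatments gently and shorten the washes.

Include phosphatase inhibitors and look for the flg22-induced BIK1-HA mobility shift in your inputs, which the inhibitor should suppress. Your existing scans may already show this.

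It is also worth probing the IPs for BAK1. Its recruitment is driven by ligand binding and largely independent of kinase activity, so normal recruitment without a BIK1 shift would place the block after receptor assembly. That would not identify the target, which needs kinase assays with purified BAK1 and BIK1.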